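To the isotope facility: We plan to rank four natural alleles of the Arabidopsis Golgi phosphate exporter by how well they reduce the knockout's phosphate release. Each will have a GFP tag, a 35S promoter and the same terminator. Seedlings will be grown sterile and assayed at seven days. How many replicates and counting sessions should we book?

Microbes consuming the released tracer would be the common worry, but sterile growth removes it.

Your booking depends more on the fact that natural variants are being compared in unnatural amounts, which can defeat the cell's means of confining their activity. In brain organoids, sustained synthesis of the messenger cAMP alters development whether it occurs in cilia or cytosol, possibly because it spills between them. If 35S makes your exporter spill from the Golgi, the best allele could rank last, however many replicates you count.

Strongly overexpressed, this protein can raise efflux as much as its absence does, probably through a barely visible plasma membrane fraction, even in well-grown plants with mostly Golgi fluorescence. Please book once you have two native-promoter lines per allele, with transcripts checked. With wild type and knockout, that makes ten genotypes for a pilot, whose scatter will set replication. Schedule any 35S lines as a separate gain-of-function study.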